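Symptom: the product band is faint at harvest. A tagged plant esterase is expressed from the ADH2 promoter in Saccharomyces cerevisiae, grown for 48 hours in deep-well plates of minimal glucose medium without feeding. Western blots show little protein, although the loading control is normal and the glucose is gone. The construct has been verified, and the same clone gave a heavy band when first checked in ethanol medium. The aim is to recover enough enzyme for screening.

Expression measured in ethanol-grown yeast does not predict expression after glucose depletion, whether it is read by blot or by fluorescence. In minimal medium, ADH2 may reach just a few percent of its ethanol level, so a sound clone can give a faint band. Rebuild with SSA1, which peaks near your 48-hour harvest, and with HXT7, which peaks about a day earlier. Grow all three versions in the same plates and blot equal loads taken before depletion, around it and at harvest. Choose low early and high final signal. SSA1 is supported only by limited reporter work, so let esterase yield decide.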